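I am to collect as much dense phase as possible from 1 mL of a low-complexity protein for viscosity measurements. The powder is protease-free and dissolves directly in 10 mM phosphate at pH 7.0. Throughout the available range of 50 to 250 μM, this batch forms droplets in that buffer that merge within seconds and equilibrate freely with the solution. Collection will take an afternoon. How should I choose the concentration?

Degradation over a long afternoon comes to mind first, but the preparation contains no protease.

Can I trust a self-associating material to give more when I add more? Soap-like compounds can give weaker fluorescence in lipid-binding assays at high doses, probably because clusters trap the probe. With sticky domains, extra protein can leave smaller droplets that won't fuse, so a modest concentration works better.

For that to happen, though, the droplets must stall short of equilibrium. Mine merge and equilibrate over the whole range, with this batch and buffer. The ordinary lever rule therefore holds, and dense-phase volume grows in proportion to the excess over the saturation concentration. I'll use 250 μM, spin the droplets down and collect the dense layer.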